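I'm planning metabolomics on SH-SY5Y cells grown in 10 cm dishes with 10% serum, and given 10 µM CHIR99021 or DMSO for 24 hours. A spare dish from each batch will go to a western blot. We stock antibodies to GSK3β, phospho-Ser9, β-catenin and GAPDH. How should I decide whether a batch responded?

Your antibodies invite you to use the inhibited enzyme as its own baseline. A baseline that shifts will pass for a signal. Calcium imagers see this when the two Fura-2 signals they divide fade unequally, and the ratio drifts although calcium is steady. Your shifting baseline would be total GSK3β: demanding equal bands would reject good batches, and dividing by it could suggest phosphorylated protein that you haven't gained.

At your dose and time, CHIR99021 lowers GSK3β abundance as well as activity, so write into your protocol that a fall is acceptable. Normalise each band separately to GAPDH, then to matched DMSO. Pass batches with even loading and increased β-catenin, using several pilots to set a cutoff beyond vehicle variation. Record phospho-Ser9, but let it decide nothing.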